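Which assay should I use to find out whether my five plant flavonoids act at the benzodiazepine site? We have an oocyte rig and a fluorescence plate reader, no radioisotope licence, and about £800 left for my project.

Use the oocyte rig and test whether flumazenil blocks each flavonoid's effect. Plate assays are less suitable because many flavonoids fluoresce or quench dyes. If you have the clones and oocytes, £800 should cover the reagents.

1. Express α1β2γ2 using a 1:1:5 cRNA ratio, and record at −60 mV with GABA at EC5 to EC10. Confirm that 1 µM diazepam at least doubles the current.

2. Screen each flavonoid at 0.1, 1, 10 and 30 µM in about five oocytes from two batches. Match DMSO at 0.1% and watch for precipitation.

3. Retest active compounds at a submaximal concentration with 1 µM flumazenil, including a flumazenil control. A return to the control response supports action at the site.

4. Test inactive compounds against 100 nM diazepam. Some flavonoids bind silently and show up only by reducing its potentiation. Inhibition elsewhere can mimic this, so also repeat their concentration series with 3 µM flumazenil. A progressive fall below the GABA plus flumazenil baseline suggests that potentiation at the site was masking inhibition. Whether flavonoids do this is uncertain, but if so, step 5 should show inhibition without flumazenil.

5. Check hits on α1β2 receptors. An effect that persists without γ2 comes from another site, which is common with flavonoids.

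Wash thoroughly and bracket tests with GABA controls, as these compounds can stick to tubing. If you need binding affinities or get mixed results, ask a licensed collaborator to run radioligand displacement, or apply to the NIMH Psychoactive Drug Screening Program, which is free for accepted academic projects.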